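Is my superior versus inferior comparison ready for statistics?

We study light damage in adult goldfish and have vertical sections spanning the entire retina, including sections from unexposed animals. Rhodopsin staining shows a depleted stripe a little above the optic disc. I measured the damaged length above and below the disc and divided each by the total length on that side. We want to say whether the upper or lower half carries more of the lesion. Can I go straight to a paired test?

Check where the disc falls along your sections first. It divides the retina into halves only if it sits halfway between the margins. In zebrafish it is ventral enough that a stripe of rod damage can be above the disc and still mostly in the lower half. I would not assume the same offset or lesion pattern in goldfish, but your two side lengths already tell you whether the disc is centered.

Add those lengths, measured along the curve, and halve the sum. Travel that distance from the lower margin and put your boundary there. Define the stripe with a constant staining threshold relative to equivalent locations in unexposed animals. Measure how much lies on each side of the new boundary, and divide both amounts by the half length. Treat any cone labels separately.

Your present normalization adjusts the denominators but cannot move damage into the correct half. Run the paired test on the new values, one pair per animal, and confirm that the direction survives nudging the boundary by your measurement uncertainty.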